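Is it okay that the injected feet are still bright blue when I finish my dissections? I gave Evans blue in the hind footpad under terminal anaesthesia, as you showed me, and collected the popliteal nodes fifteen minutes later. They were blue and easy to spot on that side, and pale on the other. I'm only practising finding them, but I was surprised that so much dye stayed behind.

Yes, that's exactly what you should see. Only a small fraction of the dye leaves the footpad in fifteen minutes. Evans blue binds to albumin and other proteins in the tissue and clears gradually through the lymphatics, especially slowly in an anaesthetised mouse that isn't moving its legs. It's also so intensely coloured that a tiny amount is enough to mark a node while the foot stays bright blue.

A blue popliteal node on the injected side and a pale one on the other shows that the dye arrived by local lymphatic drainage, so keep the same technique and timing.

Since you're practising, use the blue node to learn its position in the fat behind the knee, then try finding the unstained one first on the next mouse. That's the best preparation for collecting them without dye.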